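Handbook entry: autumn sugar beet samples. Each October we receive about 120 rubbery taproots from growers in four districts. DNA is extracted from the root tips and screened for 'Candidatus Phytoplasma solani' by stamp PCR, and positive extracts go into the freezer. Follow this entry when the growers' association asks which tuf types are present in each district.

1. Run Tuf1f/Tuf1r, then fTufAy/rTufAy, and look for about 940 bp. Do not stop here, because these primers can miss nearly half of infected taproots.
2. For every weak or blank lane, amplify the original extract with fusAF1/tufBR1, then semi-nested fusAF2/tufBR1, before trying repeats. This can recover nearly all failures. Evidence is limited, so record how many each system types.
3. Digest products separately with HpaII (37°C) and TaiI (65°C), because HpaII alone reads tuf-d as tuf-b.
4. Compare on 8% polyacrylamide with references amplified using matching primers, since amplicon lengths differ.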